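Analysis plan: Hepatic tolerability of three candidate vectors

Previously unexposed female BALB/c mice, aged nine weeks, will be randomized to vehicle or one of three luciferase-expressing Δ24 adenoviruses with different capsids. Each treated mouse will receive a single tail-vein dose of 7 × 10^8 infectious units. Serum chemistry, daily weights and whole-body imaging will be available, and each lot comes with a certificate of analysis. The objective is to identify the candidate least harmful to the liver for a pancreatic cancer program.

Liver enzymes can rise in two separate periods after intravenous adenovirus, and normal values in one do not exclude injury in the other. The first rise tracks capsid-associated Kupffer cell death. The second is linked to hepatic viral gene expression and can be severe. Although some Δ24 vectors show only the first in this strain, we will not presume that ours do.

**Primary sampling.** Every group, including vehicle, will be bled at 12 hours and at 60 hours, within the 48–72 hour late window.

**Exposure.** Doses will be tabulated as both infectious units and physical particles to reveal unequal capsid loads.

**Observation.** Staff will score lethargy, prostration and bluish extremities 10–30 minutes after dosing, before these signs fade. Monitoring will continue through 72 hours under predefined humane endpoints.

**Outcomes.** ALT and AST will indicate hepatocyte injury, and LDH will serve as a nonspecific marker of Kupffer cell death. All three are required because early ALT may not distinguish the candidates. Luciferase will be imaged separately and will not be used to rank toxicity.

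**Statistics.** Each enzyme will be analyzed at each time by one-way ANOVA. Dunnett's test will address comparisons with vehicle, and Tukey's test will address comparisons between candidates. The two times will not be averaged.

**Interpretation.** No candidate will be called well tolerated unless both samples, body weight and clinical scores support it. If resources permit, satellite mice will provide Kupffer cell counts by flow cytometry at 12 hours.

**Limits.** Published findings on late injury are mixed, and 12 hours is not an established peak. A vehicle-controlled pilot at 6, 12, 24, 48 and 72 hours will check the schedule, which will retain an early and a late bleed. Human adenoviruses replicate poorly in mice, so favorable results will not establish patient safety.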